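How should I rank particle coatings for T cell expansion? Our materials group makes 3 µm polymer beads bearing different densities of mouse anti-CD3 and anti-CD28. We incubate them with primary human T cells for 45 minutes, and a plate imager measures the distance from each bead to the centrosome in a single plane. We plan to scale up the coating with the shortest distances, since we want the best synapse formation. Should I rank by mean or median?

Best answer: Find out whether the beads are still outside before using either. Primary T cells can engulf beads of about this size within your incubation time. An enclosed bead can sit near the centrosome without a surface synapse, so your winner might simply be the most readily eaten coating. One plane can miss this.

Fix fresh samples and add fluorescent anti-mouse IgG before permeabilizing. Exposed beads will stain, while enclosed ones stay dark. Include cell-free beads of each formulation so that sparse coating is not mistaken for uptake. Then take z-stacks with phalloidin and record the fraction enclosed or deeply wrapped. There is too little evidence to predict this for your material.

Where uptake is rare throughout, rank by median distance using verified external contacts only. If it is frequent, put the coatings on flat films, because the leftover cells may be atypical. Count cells whose centrosome is centered against the film in both xz and yz, scoring at least 70 per coating. Substituting Jurkat cells will not help, since they can engulf beads efficiently too.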